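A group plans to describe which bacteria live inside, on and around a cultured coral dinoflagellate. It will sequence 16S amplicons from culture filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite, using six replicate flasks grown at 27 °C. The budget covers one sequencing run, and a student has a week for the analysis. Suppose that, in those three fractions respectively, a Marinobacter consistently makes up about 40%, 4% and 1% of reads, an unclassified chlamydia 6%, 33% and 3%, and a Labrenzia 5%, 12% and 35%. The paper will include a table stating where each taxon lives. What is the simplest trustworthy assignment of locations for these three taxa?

Can I assign each taxon to the fraction where it peaks? That would put Marinobacter in the medium, the chlamydia on the surface and Labrenzia inside. But known chlamydiae replicate only within eukaryotic cells, so the middle assignment needs testing.

Could the chlamydial drop merely reflect percentages shifting as surface bacteria disappear? Two equally protected taxa should keep their ratio. Chlamydia to Labrenzia goes from 33/12 = 2.75 to 3/35 = 0.086, a fall of 2.75/0.086, or about 32-fold. Constant amplification or copy-number bias cancels, and consistency across six flasks argues against noise.

Does that loss put the chlamydia outside? It shows that its DNA is more vulnerable to the treatment. Attached extracellular particles could explain that, but so could 6% hypochlorite penetrating infected cells or destroying an unnoticed protist host. Even extracellular particles must have come from a host cell, so I trust the biology over the wash.

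Is Labrenzia necessarily inside? Its share rises 35/12, or about threefold, which requires only that other DNA disappears faster. Shelter within mucilage or the cell wall could produce the same pattern.

Does anything challenge Marinobacter's placement? Its share falls 40/4 = 10-fold from filtrate to rinsed cells and again with bleach, as I would expect for an easily removed bacterium.

What goes in my table? I would list Marinobacter as mainly free-living or loosely associated, Labrenzia as tightly associated and possibly intracellular, and the chlamydia as presumed intracellular with its host unconfirmed. I am fairly confident about Marinobacter and the chlamydial lifestyle, but less sure that Labrenzia is inside. My one precaution is a footnote saying that locations are inferred without imaging, and that the chlamydial assignment rests on its lineage despite its depletion by bleach.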